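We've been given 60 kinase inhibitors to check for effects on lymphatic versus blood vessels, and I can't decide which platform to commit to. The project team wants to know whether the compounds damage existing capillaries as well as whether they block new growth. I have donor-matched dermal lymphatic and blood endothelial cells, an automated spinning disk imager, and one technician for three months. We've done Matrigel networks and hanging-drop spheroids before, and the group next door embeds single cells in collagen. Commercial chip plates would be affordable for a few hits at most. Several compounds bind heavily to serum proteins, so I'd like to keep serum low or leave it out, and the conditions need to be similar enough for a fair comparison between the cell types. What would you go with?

Go with single cells in collagen, and have your neighbors train the technician. It gives real lumens with little or no serum and answers both questions in one format. Matrigel cords collapse too soon for regression studies, and spheroids are laborious at this scale.

Cast 2 million cells/mL in 2.5 mg/mL collagen I, at 28 µL per well in half-area 96-well imaging plates. Feed both cell types M199 with insulin-transferrin-selenium, 50 µg/mL ascorbate and 40 ng/mL each of FGF-2, SCF, IL-3 and SDF-1α. Keep albumin low and fixed, around 0.05%, since it binds drugs too.

On these factors alone, dermal lymphatic cells make mostly cords that tend to fall apart. For open tubes, include 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38 and 10 µM tubacin to inhibit HDAC6, all from the first feed. Compare that with 0, 10, 25 and 50 ng/mL PMA, and give both types the simplest condition that works. Add compounds straight after casting for formation, or at 48 to 72 hours for regression, and read 48 hours later.

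Spend three weeks establishing that both types form tubes that last through the regression window, since lymphatic stability beyond 72 hours is uncertain. If they don't, read earlier or try 0.5 to 1% serum plus VEGF-C for both. Your spheroids are the fallback, and the better choice if sprouting becomes the priority.

Then allow five weeks to screen at 0.1 and 1 µM in triplicate. That is 1,440 wells, or about 30 plates using inner wells and including controls. Put 0.1% DMSO and a tube-collapsing control such as vinblastine on every plate. Take 10x stacks, measure tube area, lumen area and dead cells, and normalize each cell type to its own vehicle. Imaging regression wells before dosing removes much of the casting variation.

Use the last month for eight-point curves and a second donor pair, saving chips for two or three hits where flow or leakage matters. PMA activates PKC and ERK, so it can distort inhibitor responses, while the four drugs may mask tube damage and p38 inhibitor effects. Either medium may miss VEGFR inhibitors. Retest those compounds and your selective hits in spheroid sprouting driven by VEGF-A and VEGF-C, without PMA or the four drugs.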